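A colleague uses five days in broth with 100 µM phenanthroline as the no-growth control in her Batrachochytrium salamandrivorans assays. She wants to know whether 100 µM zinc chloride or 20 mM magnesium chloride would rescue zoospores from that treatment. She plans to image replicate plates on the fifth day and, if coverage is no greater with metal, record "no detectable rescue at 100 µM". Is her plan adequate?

A reading taken during exposure can mislead when a metal improves only later recovery. In the strain for which this is known, that happens at 20 µM phenanthroline. Zinc and magnesium appear to do nothing for five days, yet cultures that had either partly recover after four days in plain medium and outgrow those given chelator alone.

Her question concerns 100 µM. After five days at that concentration, cultures do not recover by day 9 whether or not they had metal. Changing the medium and waiting would give the same verdict, so her ordinary endpoint is suitable. She should proceed as follows.

1. Prepare solvent-only, metal-only, chelator-only and combined wells, and repeat them with independent zoospore harvests. The first two groups show that the spores can grow and that the supplements are tolerated.
2. Add the metals at the start, at the planned concentrations. She should not raise the zinc to force a response, because higher doses precipitate or impair growth.
3. Keep the full five-day exposure in broth, since that is the treatment her conclusion will describe.
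4. Image all wells with the same settings and measure the area covered. Any apparent gain should be inspected to distinguish developing sporangia from precipitate.
5. Compare each combined treatment with chelator alone. A beta mixed model that accounts for harvest, with correction for multiple comparisons, is workable.
6. State the strain, medium, doses and duration alongside the result.

Her proposed wording is properly limited. It does not claim that these metals never help, or that the spores are dead, and her measurements would support neither claim.

The plan is approved as written. If the controls grow and the combined wells show no advantage, she should record no detectable rescue at 100 µM and keep using that treatment as her no-growth control.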